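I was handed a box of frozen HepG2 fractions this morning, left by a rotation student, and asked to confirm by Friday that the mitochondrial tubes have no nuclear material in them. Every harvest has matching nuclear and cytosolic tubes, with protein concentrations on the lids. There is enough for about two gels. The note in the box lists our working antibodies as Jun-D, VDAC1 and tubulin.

What would I conclude if Jun-D showed up in a mitochondrial lane? I could conclude nothing about purity. In this line, Jun-D and c-Jun also live in mitochondria, so I would expect that band from clean and dirty tubes alike. I would have spent half my material and still have no answer.

I need something built into chromatin, so today's job is finding a histone H3 antibody. Borrowing CREB or STAT3 would not help, since both have been reported in mitochondria too.

Then I'll run 18 µg per lane with matched fractions side by side. H3 is small, about 17 kDa, so I'll keep the dye front on the gel and use 0.2 µm membrane. Unless the nuclear lanes light up strongly, I can't believe an empty mitochondrial lane.

I'll sign off tubes with enriched VDAC1, weak tubulin and barely any H3 on a long exposure. Any with clear H3 get flagged for a fresh, gentler preparation. My report should also say that I haven't tested for endoplasmic reticulum.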